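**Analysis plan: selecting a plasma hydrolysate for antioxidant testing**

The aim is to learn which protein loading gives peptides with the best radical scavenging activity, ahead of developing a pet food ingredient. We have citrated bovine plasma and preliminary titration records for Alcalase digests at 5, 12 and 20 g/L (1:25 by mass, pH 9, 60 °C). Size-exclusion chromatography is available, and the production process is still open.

**Rationale.** Ranking the existing digests would confound loading with plasma's small solutes. These can reduce measured degree of hydrolysis (DH) by a third to a half, and even the weakest digest cannot serve as an unaffected control.

**Preparation.** We will retain an untreated portion and dialyse the remainder cold through a 14 kDa membrane until successive changes of distilled water remain near 1 µS/cm. Dialysis alters protein concentration, so a new assay will determine all loadings and enzyme doses.

**First comparison.** Because the effect is not established across plasma sources, both preparations will be digested at 5 and 20 g/L. DH (%) will be 100VN/(m × 0.992 × 8.3), for V mL of base of normality N and m grams of protein. Trends that dialysis removes will not be credited to loading.

**Selection.** We will stop dialysed digests at a matched DH, then compare size distributions and scavenging at equal peptide concentration, since equal DH can conceal different peptides. If production ultimately uses untreated plasma, we will make the final selection on that material.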